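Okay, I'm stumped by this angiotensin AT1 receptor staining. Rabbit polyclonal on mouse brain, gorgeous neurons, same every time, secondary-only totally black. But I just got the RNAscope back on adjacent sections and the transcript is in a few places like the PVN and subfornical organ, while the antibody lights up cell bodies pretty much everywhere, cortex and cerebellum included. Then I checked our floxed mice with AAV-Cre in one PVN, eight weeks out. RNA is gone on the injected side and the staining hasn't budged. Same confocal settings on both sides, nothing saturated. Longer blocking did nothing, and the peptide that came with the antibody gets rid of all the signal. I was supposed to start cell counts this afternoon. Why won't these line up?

Your antibody is almost certainly binding something other than AT1, so don't start those counts. Staining that survives eight weeks after deletion, in a pattern that disagrees with the RNA, is strong evidence. Commercial AT1 antibodies are also notorious for staining knockout tissue.

Your controls fit this. Secondary-only clears the secondary, while peptide competition only shows that the antibody binds its peptide, which also blocks binding to cross-reacting proteins. Persistent protein or AT1B is very unlikely to explain such widespread, unchanged staining.

Here's what I'd do instead:

1. Count Agtr1a-positive cells in your RNAscope sections this afternoon. Set a dots-per-cell threshold against the negative control probe, match anatomical levels and treat each mouse as one replicate. The Cre-injected side gives you an excellent specificity control.
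2. For cell identity, multiplex with probes such as Crh, Avp or Oxt. An Agtr1a reporter mouse is useful if you need morphology or projections.
3. If you need receptor protein, use radiolabelled angiotensin autoradiography on fresh-frozen sections, with losartan to define AT1 binding and PD123319 to block AT2. This gives regional rather than cellular resolution.

I wouldn't spend more time optimising this antibody, and any replacement should pass your Cre test first. Save the side-by-side images, which justify the change to reviewers and may get you a refund, and flag any earlier results that relied on it.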